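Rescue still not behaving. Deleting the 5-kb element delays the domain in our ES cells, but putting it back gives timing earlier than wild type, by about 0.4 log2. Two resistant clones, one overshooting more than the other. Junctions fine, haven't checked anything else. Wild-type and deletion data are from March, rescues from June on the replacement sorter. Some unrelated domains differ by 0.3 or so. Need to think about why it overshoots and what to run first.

My best bet is a batch effect. Genotype is confounded with date and sorter, and 0.4 is barely more than the 0.3 at unrelated domains. Different gates or sort purity could stretch the log2 range and make an early domain look earlier still. The element seems to rescue, but I can't claim an overshoot yet.

First I'll plot June against March genome-wide, put the profiles on the same scale, and compare my domain with others of similar wild-type timing. If it falls within their scatter, there's probably nothing to explain. I'll also see whether the higher clone simply has the wider range. The deciding experiment is wild type, deletion and both rescues grown, labelled and sorted together on the new machine, two cultures each, so I should thaw them now.

If the overshoot survives, the next suspect is the resistance cassette, assuming it's still in, since an active promoter can advance timing. I'll check the promoter's sequence: in mouse ES cells, CAG or mouse PGK can do this even on a short marker, while human PGK rarely does unless it drives a long transcript. That may vary by locus, so I'd excise the cassette if it has recombinase sites, or otherwise retarget without a marker. Putting the cassette alone into the deletion allele would show how much it contributes.

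Extra copies could also explain why the clones differ, and tandem insertions can give two perfect junctions. While the cells expand, I'll run ddPCR or qPCR for the element and marker, plus PCR for backbone and donor-to-donor joins. Any multicopy clone gets replaced. I can also check the existing reads for a larger gain around the locus, which would inflate S/G1 with an unmatched G1 but mostly cancel in early/late ratios.

If the difference disappears side by side, I'll call it a full rescue and stop comparing across sorters. If it persists in single-copy, cassette-free clones, I'll sequence across the allele with long reads to check orientation and spacing, then test more independent clones before treating it as biology. From now on, every sort includes wild type, ideally with an aliquot from one large fixed batch as a running reference.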